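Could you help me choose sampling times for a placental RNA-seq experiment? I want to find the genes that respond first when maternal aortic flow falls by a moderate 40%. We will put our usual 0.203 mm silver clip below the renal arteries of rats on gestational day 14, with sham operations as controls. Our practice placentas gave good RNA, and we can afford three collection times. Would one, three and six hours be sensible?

Most people would keep that clip and go straight to scheduling, but you would be sequencing the response to near occlusion. Gaps of 0.20–0.23 mm initially remove roughly 85% or more of aortic flow.

Settle the gap first. Start near 0.43 mm, a provisional size from older calibrations. In steadily anesthetized pilot dams, record distal aortic flow with a transit-time probe for ten minutes before clipping and five afterward. Calculate 100 × (1 − flow after / flow before), and adjust the gap slightly until you get 35–40%. Then choose your collection times.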